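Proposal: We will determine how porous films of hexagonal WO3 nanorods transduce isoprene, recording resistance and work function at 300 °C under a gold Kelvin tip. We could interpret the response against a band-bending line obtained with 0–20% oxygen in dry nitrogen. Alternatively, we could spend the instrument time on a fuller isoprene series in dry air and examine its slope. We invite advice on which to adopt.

Review: The first design calibrates against a quantity that is assumed and never measured. Mistakes in such an axis pass into the fitted sensitivity, and from there into every result. Cell physiologists meet this when they calculate calibration voltages from overstated sodium and chloride permeabilities: their dye appears too responsive, and real voltage changes are underestimated.

Here the assumption equates oxygen's entire work-function shift with band bending. Should dipoles contribute, ordinary depletion by isoprene could look like an extra mechanism, with a sign depending on the points fitted.

I favour the second design. On flame-made, undoped γ-WO3 at operating temperature, oxygen can give a non-monotonic relation, possibly by adsorbing as molecules, although the analyte relation remains log-linear. Your phase may differ, but trust its oxygen line only if both signals rise reversibly and ln R is linear in φ. Hold oxygen constant, cover roughly 0.2–50 ppm isoprene, and fit ln(R/R_air) = Δφ/(mkT). Read m near one as consistent with depletion control, without claiming that it proves constant affinity.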